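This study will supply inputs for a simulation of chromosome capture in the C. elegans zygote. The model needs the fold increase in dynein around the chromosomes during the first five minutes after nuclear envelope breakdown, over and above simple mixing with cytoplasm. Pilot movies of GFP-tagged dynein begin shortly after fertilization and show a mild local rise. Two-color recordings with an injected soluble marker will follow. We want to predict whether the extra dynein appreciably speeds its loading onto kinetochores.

The usual first choice would be to divide dynein intensity by that of a large dextran. However, dextrans of different sizes themselves collect in the spindle region. Dynein rises only to roughly one and a half times its initial level, so this division could leave the model with almost no excess.

We will instead use nonreactive rhodamine-labeled polyethylene glycol (PEG), sized to remain outside intact pronuclei and injected into gonads at least three hours before imaging. PEG's lack of accumulation is not widely tested. We will accept it only if its spindle-to-cytoplasm ratio settles near one and agrees with free GFP imaged separately. Otherwise, we will substitute another dye or polymer.

Recordings will be aligned on tracer entry. For each channel, N(t) will be the centrosome-masked spindle mean divided by the embryo mean before pronuclear growth. The model input will be E(t) = N_dynein(t)/N_PEG(t), restricted to times after PEG plateaus.

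Since this correction is unvalidated, we will also run the simulation with N_dynein. A large disagreement will prompt a tracer check. Neither quantity will be interpreted as binding affinity.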